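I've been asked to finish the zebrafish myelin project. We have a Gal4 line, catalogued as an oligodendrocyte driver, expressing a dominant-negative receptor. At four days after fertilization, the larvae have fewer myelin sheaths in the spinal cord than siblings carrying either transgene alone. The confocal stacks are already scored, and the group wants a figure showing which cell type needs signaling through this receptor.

The natural first move is to repeat the experiment with a second UAS construct and, if it agrees, write "required in oligodendrocytes." But both constructs would go wherever this Gal4 is active. If that includes spinal neurons, altered axons could explain the missing sheaths. The catalogue description may come from another age or region, so I need a cell count.

First, I'll cross the driver to a UAS nuclear reporter, since tangled processes are hard to assign to individual cells.

Second, I'll raise the fish under the original conditions and image the same spinal segments at four days, through their full depth. This match is essential, because a clean pattern in adult brain would not answer my question. Any hindbrain images get their own tally.

Third, I'll counterstain all nuclei and identify cells with the reporter channel off, using Sox10 for the oligodendrocyte lineage and HuC/D for neurons, along with position and shape. Sox10 also marks precursors, so I'll have to say "lineage."

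Fourth, I'll turn the reporter channel on and work out two fractions. Coverage is the labeled cells of a type divided by all cells of that type. Specificity is the labeled oligodendrocyte-lineage cells divided by all labeled cells. Neurons are so numerous that even low coverage could mean many unintended cells. I'll also compare totals between fish to catch incomplete stacks.

Fifth, I'll put every substantially labeled population in the legend. If neurons qualify, it will say that signaling is needed in Gal4-expressing cells, which here include the oligodendrocyte lineage and some neurons.

Finally, labeling would only make those neurons suspects. To narrow the claim, I'll use separate drivers checked the same way, or block neuronal Gal4 with Gal80 and confirm that the reporter disappears there. A defect that survives sparing the neurons would support a requirement in the oligodendrocyte lineage.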